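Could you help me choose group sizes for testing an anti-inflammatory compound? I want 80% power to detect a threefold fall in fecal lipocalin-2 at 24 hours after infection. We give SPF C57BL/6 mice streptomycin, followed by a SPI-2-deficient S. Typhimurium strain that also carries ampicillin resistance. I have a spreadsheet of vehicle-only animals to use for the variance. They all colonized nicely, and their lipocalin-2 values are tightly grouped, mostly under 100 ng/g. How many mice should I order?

Values like yours arise when Salmonella occupies the gut without inflaming it. After streptomycin, the surviving microbiota can leave a SPI-2 mutant causing almost no day-one colitis, even with SPI-1 intact. Your vehicle animals fall below the 200 ng/g inflammation threshold, so the compound has little to suppress, however many mice you order.

First, fix the model. Confirm the strain's resistance, gavage 20 mg ampicillin sodium salt in 50 µL sterile water once, and infect orally with 5 × 10^7 CFU after 24 hours. This can lift lipocalin-2 by about two orders of magnitude.

That estimate rests on sparse evidence, so run a fresh vehicle pilot. Require low lipocalin-2 before infection, then roughly 10^9 CFU/g feces, lipocalin-2 far above threshold, and histological cecal inflammation on day one.

Next, take the standard deviation s of the new log10 values, leaving out the old spreadsheet. For two-sided 5% significance, you need approximately n = 16s²/0.477² mice per arm, where 0.477 is log10(3). Round up generously, randomize, and give both arms ampicillin.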